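When three-state hidden Markov models (HMMs) are fitted to two-second recordings of gaze on film stills with MATLAB's SMAC with HMM toolbox, the random seed changes whether weak classification of viewing condition is significant, even after averaging over many images. Different seeds produce different fits, shifting mean accuracy by a few percentage points. The usual approach of fitting once and permuting labels misses this, because shuffling refits no HMM.

This happens in a pipeline that keeps only the parameters' first principal component and classifies by leave-one-out linear discriminant analysis. It also scales values within each condition, which uses the labels and may magnify the swings. Their size without such leakage isn't established.

Check your own analysis as follows.

1. Fit scaling, components and classifier on training data only, never scaling conditions separately. Refit every HMM under 10 preset seeds, because a few can agree by luck. For each, cross-validate with the real labels and the same 2,000 shuffles that respect your design, such as shuffling by participant.

2. Compare shuffled accuracy with theoretical chance, which is 50% for two balanced classes. If it is well above, inspect preprocessing, reduce the features and rerun. In the pipeline above, replacing all 24 parameters with their first principal component brings shuffled accuracy from roughly 70% to chance, although it discards over half the variance and results depend on the seed. The excess may come from too many features for the number of recordings, or from label leakage.

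3. If the verdicts agree and the spread across seeds is small beside the margin over chance, report those seeds and proceed.

4. Otherwise, inspect images scoring far below chance. Report every seed's mean accuracy, shuffled accuracy and p value. This exposes the instability without removing it.

Report median accuracy across images too. It is steadier across seeds, but can exceed 50% when the mean does not, so judge it against its own shuffled distribution. Average shuffled accuracy with one component barely moves across seeds, so it cannot reveal the instability.

Other stimuli, toolboxes, state counts, classifiers, full parameter sets and longer recordings are not established as either affected or safe, so run the check there, especially when the margin over chance is small. One run is enough for analyses with no random fitting step, such as comparing fixation counts or transition counts between predefined regions. One run with the recorded seed also suffices to confirm that code reproduces a number.

Never select the best seed. If significance flips across seeds, report them all and call the result fragile.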